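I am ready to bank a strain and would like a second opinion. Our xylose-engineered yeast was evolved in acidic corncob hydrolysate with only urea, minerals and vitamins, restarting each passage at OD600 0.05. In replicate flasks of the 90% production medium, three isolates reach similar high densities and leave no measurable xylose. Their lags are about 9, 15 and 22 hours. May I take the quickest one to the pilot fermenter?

Results like these arise when the production nutrients carry yeast through hexoses and acetate and on through xylose. Choosing by lag misleads when lean medium has yielded tolerant cells that halt before that final sugar, in which case evolving most lines with yeast extract can help. Your three isolates exhaust xylose in the actual process medium and make comparable biomass, so lag is a sound tiebreaker. Take the nine-hour isolate to the pilot with your existing recipe, and freeze stocks of all three.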